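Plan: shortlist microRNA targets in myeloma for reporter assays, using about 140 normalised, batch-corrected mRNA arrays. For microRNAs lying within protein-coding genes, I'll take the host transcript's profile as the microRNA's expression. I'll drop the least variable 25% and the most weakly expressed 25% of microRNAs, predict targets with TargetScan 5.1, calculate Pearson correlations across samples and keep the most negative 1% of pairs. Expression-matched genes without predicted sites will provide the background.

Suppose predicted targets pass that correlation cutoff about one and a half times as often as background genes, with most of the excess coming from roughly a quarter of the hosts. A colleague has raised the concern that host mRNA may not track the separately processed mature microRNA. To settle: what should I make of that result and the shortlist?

The obvious reading is that predicted targets are anticorrelated with their microRNAs more often than background genes are, so the top 1% is ready for reporter assays. Even at face value, though, a 1.5-fold enrichment means that about two-thirds of the shortlisted pairs would have passed at the background rate. Only about a third represent an excess.

What could undo the reading is that no microRNA has been measured. Intragenic microRNAs can have their own promoters, and processing and turnover can separate mature levels from host mRNA even when transcription is shared. This would matter little if most hosts tracked well, but such uncoupling is common. Filtering for expression and variability only selects well-measured hosts, and 140 arrays only make the host correlation more precise. Where tracking is poor, real targets will be missed, while genes that oppose the host for other reasons, such as myeloma subtype or proliferation, will still pass.

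The concentration of the excess fits that problem. If the hosts contribute similar numbers of pairs, the productive quarter is enriched roughly two- to threefold and the remainder sits near background. This does not prove that those hosts are the faithful proxies, since their microRNAs might simply be more active, and some hosts will stand out by chance.

Your colleague's concern therefore holds, and it changes how the list should be used. The result suggests some real signal in a subset, but the full shortlist is probably mostly incidental correlations, and absence from it says little. Before cloning reporters, measure the candidate mature microRNAs by qPCR in a few dozen of the same samples, or use matched microRNA and mRNA myeloma data. Start with the productive quarter, and take forward pairs in which the measured microRNA both follows its host and is anticorrelated with the target.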